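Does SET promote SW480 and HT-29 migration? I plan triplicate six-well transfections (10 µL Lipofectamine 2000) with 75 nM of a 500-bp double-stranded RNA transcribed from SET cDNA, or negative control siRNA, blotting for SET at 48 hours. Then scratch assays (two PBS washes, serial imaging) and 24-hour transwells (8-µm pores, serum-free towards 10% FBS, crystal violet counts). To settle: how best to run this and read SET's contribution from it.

From the cell's side, the important event comes in the first hours after transfection, when 500-bp double-stranded RNA reaches the cytoplasm and looks like a replicating virus. Duplexes longer than about 30 bp can activate PKR, and this length also engages OAS/RNase L and RIG-I-like receptors, with TLR3 sampling the endosomes. Colorectal epithelial lines generally retain much of this machinery. Translation slows, RNA is degraded, interferon signalling begins and some cells enter apoptosis. Dicer may produce some SET siRNAs, but too inefficiently to prevent this, and the short control duplex provokes little comparable response.

The dose makes matters worse. At roughly 330 kDa, 75 nM is about 25 µg/mL, or 50 µg in a 2 mL well. That far exceeds what 10 µL of Lipofectamine can complex, yet a small delivered fraction would trigger these sensors. By 48 hours, the cells are likely to be stressed or dying. The PBS washes remove loosened cells, and the survivors close scratches and cross membranes poorly. Even a weaker SET band could reflect general shutdown.

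Sequence-dependent silencing of other genes is also possible, but is a much smaller concern here, since dicing would spread it across many individually dilute siRNAs.

As planned, migration will probably fall whether or not SET matters, so its contribution cannot be read. Replace the long RNA with two or three independent 21-nucleotide SET siRNAs at about 10–25 nM, with a matched control. Confirm knockdown at 48 hours and at the assay's end, and check viability, phospho-eIF2α and IFIT1. Scratch in low serum, load equal viable cell numbers into transwells and measure growth in parallel, allowing longer for poorly motile HT-29 if needed. Reduced migration with independent siRNAs, unexplained by cell number and rescued by siRNA-resistant SET, would show that SET promotes migration.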